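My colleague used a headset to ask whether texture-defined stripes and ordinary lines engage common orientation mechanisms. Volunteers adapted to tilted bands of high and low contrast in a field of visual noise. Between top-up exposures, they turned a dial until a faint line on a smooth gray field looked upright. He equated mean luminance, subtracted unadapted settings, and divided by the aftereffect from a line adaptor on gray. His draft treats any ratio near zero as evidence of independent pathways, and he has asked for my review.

That interpretation is premature, because the noise disappears whenever the test line appears. Aftereffects can weaken when backgrounds differ, even at equal mean luminance, and using a dial does not remove that risk. Normalizing preserves it, since only the line-to-line denominator has matching backgrounds.

The essential revision is to superimpose the test line on fresh, unmodulated noise with the adaptor's grain, average contrast, luminance and aperture. Retain smooth gray as the mismatched comparison. Counterbalance the blocks, collect baselines on both backgrounds, and calculate mean adapted setting minus mean baseline setting for each. Compare those differences within volunteers.

Inspect the scatter of settings too, since noise might simply make alignment harder. If time permits, cross noise and gray between a faint line adaptor and the test. Similarity predicts an advantage for both matching pairs, whereas salience favors a conspicuous adaptor followed by an obscured test.

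Evidence for background effects comes from few observers, so he should measure their size in this headset. Even recovered transfer may remain well below the line-to-line effect.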